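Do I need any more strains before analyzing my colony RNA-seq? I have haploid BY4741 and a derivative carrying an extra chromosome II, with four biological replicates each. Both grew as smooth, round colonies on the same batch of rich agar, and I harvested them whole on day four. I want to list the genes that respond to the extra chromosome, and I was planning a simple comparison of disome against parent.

Best answer: Your two strains are enough for that comparison.

Extra controls matter when a variant turns a fluffy parent smooth and you want to know what the lost structure contributes. People tend to choose flo11Δ for that job, but it changes many genes, including regulators of FLO11, and can mimic an aneuploid that represses FLO11. Smoothness itself may change very little. In that setting, you would estimate its effect with a smooth mutant that largely keeps FLO11 expression, such as cis3Δ.

Your parent is already smooth, and so is your disome. No structure was lost, which leaves no morphology effect to estimate. Another smooth strain would add nothing to your question.

Go ahead with the usual differential expression analysis. Calculate normalization factors from genes outside chromosome II, fit disome against parent, and control the false discovery rate. For genes on chromosome II, subtract one from the log2 fold change to see departures from the expected doubling. Report the results as expression changes associated with the disomy under your growth conditions.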